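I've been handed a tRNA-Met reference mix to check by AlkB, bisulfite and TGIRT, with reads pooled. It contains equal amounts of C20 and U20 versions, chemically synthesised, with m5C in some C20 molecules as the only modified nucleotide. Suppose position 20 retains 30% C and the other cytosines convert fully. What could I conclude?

Two versions share one count, so I should ask whether the one without cytosine could supply any signal. That would require something that makes the enzyme misread it.

In cellular tRNA, a modified U20, probably acp3U, can do this. It survives AlkB and often reads as C, creating false retention that a dilution correction enlarges.

But these molecules are synthetic, and their U20 is plain uridine. It will read as T, apart from ordinary background error, so it really does just dilute the signal.

I'll make the usual correction and divide 0.30 by the C20 share of 0.5. I could then report that about 60% of the C20 molecules carry m5C.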